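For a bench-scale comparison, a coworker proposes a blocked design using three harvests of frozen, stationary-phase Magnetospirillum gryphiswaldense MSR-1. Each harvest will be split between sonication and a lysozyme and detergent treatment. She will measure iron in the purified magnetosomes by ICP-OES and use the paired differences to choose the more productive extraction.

Neither pairing nor ICP-OES separates released iron from iron inside bacteria. Enzymatic lysis of about 90% leaves intact cells that magnetic washing and a sucrose cushion fail to clear, and it yields higher iron, conceivably through their contents.

She should favor sonication. For each pair she compares, she needs cell counts from dispersed products, using phase contrast and DNA staining checked with a known cell spike. Multiplying by that harvest's initial iron per cell caps their contribution. If the cap spans much of the paired difference, or clumps could obscure cells, she should redo the extraction mechanically. If not, she should analyze the readings unchanged.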